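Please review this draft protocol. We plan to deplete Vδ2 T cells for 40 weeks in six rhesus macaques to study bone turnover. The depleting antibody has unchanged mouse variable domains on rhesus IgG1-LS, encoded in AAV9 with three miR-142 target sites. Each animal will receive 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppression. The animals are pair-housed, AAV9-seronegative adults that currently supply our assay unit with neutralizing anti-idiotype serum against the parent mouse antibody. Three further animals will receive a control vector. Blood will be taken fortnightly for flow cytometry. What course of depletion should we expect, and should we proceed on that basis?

Several features favour sustained expression. Your animals are AAV9-seronegative, so capsid antibodies should not block transduction, and the dose and intramuscular route are reasonable for antibody delivery. The rhesus constant region reduces foreign sequence, LS extends half-life, and the miR-142 sites limit expression in antigen-presenting cells. In naive animals, the main uncertainty would be whether new antibodies arose against the mouse variable domains.

These animals, however, already make neutralizing anti-idiotype antibodies against the parent antibody. Your construct retains its variable domains unchanged, so it carries the very binding site that their serum blocks. Changing the Fc does not hide that site. Nor will miR-142 targeting help much, since it neither removes existing antibody and memory cells nor prevents uptake of protein secreted by muscle.

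Could continuous production outrun the response? Expression builds over weeks, whereas neutralizing antibody is present from the start and memory responses expand within days. Without immunosuppression, the vector is more likely to act as a prolonged booster. You should expect little or no depletion, or at best a brief dip that fortnightly sampling could miss, with Vδ2 cells near baseline for most of the 40 weeks.

That also undermines the comparison with the control vector. Only the treated animals would be producing an antigen they are primed against, so they could develop immune complexes and inflammation in the transduced muscle. Inflammation alters bone turnover, and a difference could therefore appear without any depletion. Dosing would also make the animals AAV9-seropositive, hindering another attempt.

Do not proceed with these animals, because failure of sustained depletion is very likely. Use macaques never exposed to the antibody, screened negative for both anti-idiotype and AAV9 antibodies, for both groups. Since mouse variable domains can still provoke a new response, establish durable depletion in a small pilot before committing the full cohort.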